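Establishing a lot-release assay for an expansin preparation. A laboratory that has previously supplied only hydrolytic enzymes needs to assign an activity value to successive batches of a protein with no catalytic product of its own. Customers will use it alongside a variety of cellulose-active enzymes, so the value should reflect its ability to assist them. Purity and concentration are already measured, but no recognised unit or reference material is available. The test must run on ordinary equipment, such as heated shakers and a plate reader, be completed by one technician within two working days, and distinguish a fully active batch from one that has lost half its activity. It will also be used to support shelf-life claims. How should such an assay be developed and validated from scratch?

I would measure enhancement of a fixed cellulase digest and report potency relative to your own reference lot. Store that lot in single-use aliquots at minus 80°C, call it 100%, and reserve large lots of cellulase and substrate.

Start with filter paper discs in 0.5 mL of 50 mM acetate, provisionally pH 5, shaken overnight at 37°C. Use excess beta-glucosidase and enough cellulase for about 5% conversion, then measure sugar with PAHBAH. Scout 0.1 to 30 mg expansin per gram of paper, and choose five twofold doses spanning the rising response. Run sample and reference in triplicate, with cellulase-only, expansin-only and inactivated expansin controls. Include 0.1 mg/mL BSA throughout to reduce nonspecific protection effects.

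Before fixing the buffer, scan about pH 4 to 7 in citrate-phosphate, with and without expansin. Enhancement can vanish at a partner enzyme's own optimum, though this may not hold for your cellulase. Choose the pH with the largest absolute gain relative to scatter, and check it in the complete mixture, since storage buffers can shift it.

Calculate potency from the horizontal shift between parallel curves, because a single saturating dose can hide a halving of activity. Validate with blinded 100%, 75% and 50% mixtures of active and inactivated protein over at least six runs. Between-run variation below about 15% would support a provisional release limit near 75%. If enhancement is too small, lower the cellulase dose or change substrate, with wet paper weakening as the fallback.

Confirm relevance once with several customer enzymes and substrates at their working pH, since the boost will vary. For shelf life, test three lots at 0, 3, 6, 12 and 24 months, using accelerated storage only as supporting evidence. Overlap old and new reagents before any replacement.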